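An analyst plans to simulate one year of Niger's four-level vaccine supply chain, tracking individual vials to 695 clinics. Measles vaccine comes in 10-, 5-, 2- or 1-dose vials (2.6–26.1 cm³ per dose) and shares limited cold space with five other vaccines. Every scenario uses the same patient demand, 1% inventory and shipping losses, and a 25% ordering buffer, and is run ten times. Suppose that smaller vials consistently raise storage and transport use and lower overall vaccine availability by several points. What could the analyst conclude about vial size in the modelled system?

Let's follow a vial down the four levels and ask what each step does to it. Its packaging holds the vaccine, but also occupies cold space, and going from 2.6 to 26.1 cm³ per dose multiplies that space by about ten. Since fridges and transport are shared, bulkier measles stock can displace the other five vaccines too. At the clinic, opening a multidose vial commits doses that may be discarded, so smaller vials save vaccine. However, even if we wasted a rough half of every 10-dose vial, we would need only 5.2 cm³ per dose given, a fifth of the single-dose figure.

Next we have storage and shipping, which also lose vials and trigger replacement orders. Could that distort the comparison? Losing a large vial costs more doses at once, but a 1% rate removes the same expected fraction of doses at every size. Compounded across several levels, it adds a few percent to the required flow in all scenarios. To rival the volume differences, losses would have to be much larger and depend strongly on vial size, and here they are small and identical.

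The 25% buffer protects against shortages but takes up room as well, and the same percentage occupies more space with bulkier vials. That may affect how many points of availability we lose. It is a real consequence of changing vial size under this ordering policy, though, so it does not invalidate the comparison.

We can conclude that, in the modelled system, smaller measles vials increase storage and transport use and reduce overall availability, because their extra volume aggravates cold-chain bottlenecks by more than any saving in open-vial waste relieves them. The 10-dose vial is preferable on these measures, given the assumed capacity, demand and ordering rules. The size of the penalty could differ with more cold space or more frequent deliveries.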